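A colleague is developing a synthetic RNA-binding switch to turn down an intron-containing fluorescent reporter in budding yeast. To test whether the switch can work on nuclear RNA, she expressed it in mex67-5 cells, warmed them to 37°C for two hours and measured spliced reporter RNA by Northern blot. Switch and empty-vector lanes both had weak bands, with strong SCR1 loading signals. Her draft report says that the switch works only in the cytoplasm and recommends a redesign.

Review: Comparing switch with vector under export arrest is conventional, but arrest itself can expose the reporter to nuclear exosome degradation. With the control already depleted, these lanes cannot show that the switch failed.

Repeat in mex67-5 rrp6Δ, harvesting once earlier cytoplasmic RNA has mostly decayed but the vector band remains strong. Calculate knockdown as 1 − switch/vector from SCR1-normalised spliced signals.

Support is limited and differs between laboratories, so establish that losing Rrp6 actually restores this reporter. If the control stays faint, the test is inconclusive and does not justify a redesign.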